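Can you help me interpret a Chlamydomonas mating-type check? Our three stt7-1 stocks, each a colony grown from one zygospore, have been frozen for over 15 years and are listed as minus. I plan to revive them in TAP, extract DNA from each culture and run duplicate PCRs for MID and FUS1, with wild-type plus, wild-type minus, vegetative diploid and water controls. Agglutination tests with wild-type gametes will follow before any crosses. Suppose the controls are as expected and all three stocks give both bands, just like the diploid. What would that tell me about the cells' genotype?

It would tell you that each culture contains both mating-type loci, but not that any single cell does. The likeliest explanation is a mixture of ordinary plus and minus haploids.

Accidental mixing of all three stocks would seem a stretch, but their origin makes an accident unnecessary. A zygospore undergoes meiosis when it germinates, and mating type segregates 2:2. Unless the products were separated or the colony was later subcloned, it contains both types, whatever the label says. DNA from that culture gives MID from the minus cells and FUS1 from the plus cells, just like your diploid control.

Streak each revived stock for single colonies and repeat the PCR on a dozen or so. A mixture will resolve into MID-only and FUS1-only clones, whereas cells that really carry both loci will keep both bands. You can also starve each original stock of nitrogen, since a mixture should agglutinate on its own, while a heterozygous diploid behaves as minus. Confirm stt7-1 in whichever clone you choose for crossing, because it may have segregated too.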